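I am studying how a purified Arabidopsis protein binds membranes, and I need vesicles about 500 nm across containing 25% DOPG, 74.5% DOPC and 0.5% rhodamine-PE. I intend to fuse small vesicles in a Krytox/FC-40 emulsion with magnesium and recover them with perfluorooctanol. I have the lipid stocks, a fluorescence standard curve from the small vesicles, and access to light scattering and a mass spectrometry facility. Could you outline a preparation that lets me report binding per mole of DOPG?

Your most important decision is to start with much less than 25% DOPG. DOPC and the dye survive fusion and release roughly a third as well as DOPG, so weighing out your target would give membranes near 50% DOPG.

1. Get fusion working. Combine small vesicles at 5.4 mM lipid and 20 mM Mg²⁺ with two volumes of FC-40 containing 20 mM Krytox and 1.4% (w/w) neutral fluorosurfactant. Homogenize for three minutes at about 29,000 rpm, then release with perfluorooctanol.
2. Measure the sizes. Material below 200 nm suggests unfused vesicles, so check for too little Krytox and Mg²⁺ or too much lipid. At 13,000 rpm, use about 3 mM lipid.
3. Send this pilot and its starting mix for LC-MS with internal standards. Calculate each lipid's final-to-initial ratio of standardized signals and divide it by the ratio for DOPG. This is its relative retention, rᵢ.
4. Convert your target fractions tᵢ into starting fractions with xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ). Provisional values of 1 for DOPG and one third for the others give 10% DOPG, 89.4% DOPC and 0.6% dye.
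5. Prepare batches on either side, such as 7%, 10% and 14% DOPG, because retention may vary with composition. Count the vesicles, since less DOPG can mean a lower yield.
6. Repeat LC-MS on the products and choose the closest. Compare its zeta potential with extruded standards of known DOPG content in the same buffer, remembering that leftover Krytox or Mg²⁺ can shift the reading.

Do not use your fluorescence curve for the denominator. It would underestimate DOPG about threefold and inflate binding per mole accordingly. Ask the facility for a calibrated DOPG concentration instead.

The one-third figure has a narrow basis and the correction is unvalidated, so trust your final measurement. If your assay tolerates smaller vesicles, extrusion is the safer way to get exactly 25%.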